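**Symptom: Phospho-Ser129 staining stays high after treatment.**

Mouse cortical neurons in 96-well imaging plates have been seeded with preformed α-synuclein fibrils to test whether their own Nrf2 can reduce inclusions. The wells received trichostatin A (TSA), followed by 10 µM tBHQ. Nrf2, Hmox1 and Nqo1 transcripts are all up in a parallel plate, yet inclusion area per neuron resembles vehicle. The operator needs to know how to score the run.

**Likely cause:** The activator may be producing a false negative. Neurons cope poorly with oxidants, and tBHQ provokes Nrf2-independent stress from about 10 µM. This could promote enough aggregation to hide Nrf2's effect, though the link has not been established.

**Remedy:** Score the run as inconclusive. Do not increase tBHQ, which depletes glutathione at 50 µM.

1. Assay the stress gene Jun in your leftover cDNA. A rise points to the activator.
2. Set up 8-hour titrations of CDDO-TFEA at 5, 50 and 250 nM alongside tBHQ at 1, 10 and 50 µM.
3. Quantify Srxn1 in astrocytes, which report Nrf2 activation without TSA. In astrocyte-free neurons, quantify Jun, then viability at 24–48 hours.
4. At equivalent Srxn1 induction, keep the effective treatment that leaves Jun and viability at baseline. CDDO-TFEA at 250 nM should qualify, but it is electrophilic and needs checking in your cultures.
5. Treat fresh seeded wells with 1 µM TSA for 8 hours, then that activator for 24 hours.

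**Verification:** Expect about half the aggregate staining, with less phospho-Ser129 and Triton-insoluble protein and with soluble monomer preserved. Single-drug wells and Nrf2-knockout neurons should show no reduction.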